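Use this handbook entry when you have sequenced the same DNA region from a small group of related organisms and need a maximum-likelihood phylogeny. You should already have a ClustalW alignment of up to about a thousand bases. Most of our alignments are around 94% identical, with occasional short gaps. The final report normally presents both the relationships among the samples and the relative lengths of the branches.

A quick analysis would present the tree from an indel-aware likelihood as the more reliable topology because it uses more of the data. Here it is, if anything, slightly less reliable. ClustalW packs unrelated residues together even in similar sequences. A model that assumes homology and at most one insertion per column then gives those columns false histories.

1. Set gaps to missing when reporting relationships. Expect only a small edge. The likely exception is an alignment with about 2% substitutions and 2% gaps, where modeling indels may just win.

2. Do not waive step 1 because the summary statistics look good. Misalignment can leave identity and gap content almost untouched.

3. Consider the indel model for the branch-length figure. Its normalized branch score distance, taken with both trees rescaled to mean branch length one, can stay about a tenth lower despite alignment error.

4. Look at how long the gaps run, because each gapped column counts as its own event. Even with perfect alignment, a predominance of triplets leaves little topological benefit, and long-tailed lengths can cause substantial losses. Either pattern also weakens the case for step 3.

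5. When the choice matters, generate families from known trees, ungap them, and pass them through your actual aligner settings. True alignments alone would flatter the indel model. Compare identity and gap content with your data after this pass, since compression understates gaps in divergent sequences.

6. Score both methods for correct topologies, before and after realignment, to expose the aligner's effect. Express each contrast in success rates as 100 × (indel − missing) / max(indel, missing), and bootstrap the simulated trees.

7. Adopt the method favored after realignment, treating small margins as weak guidance. Our expectations come from small simulations of ClustalW and one single-residue model, and may not carry over to other aligners or models.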